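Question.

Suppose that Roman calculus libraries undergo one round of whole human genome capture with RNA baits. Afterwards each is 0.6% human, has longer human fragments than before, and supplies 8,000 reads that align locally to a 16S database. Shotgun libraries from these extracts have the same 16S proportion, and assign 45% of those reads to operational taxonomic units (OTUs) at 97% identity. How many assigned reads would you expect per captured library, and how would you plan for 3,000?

Model answer.

The only assignment rate on offer belongs to material prepared differently, and the evidence that the preparations are equivalent comes from earlier stages of the analysis. Whenever items face a loose test and then a strict one, equal numbers passing the first do not guarantee equal numbers passing the second, because the first cannot see everything that the second rejects.

Here local alignment is the loose test and OTU picking is the strict one. Multiplying 8,000 by 0.45 gives 3,600, which would probably be too high and would make the target appear safely met.

The direction and size of the error have to be known from experience. Whole human genome capture can roughly halve the assigned fraction in calculus, even with a steady 16S proportion, under 1% human content and longer human fragments. The cause is unknown. I would expect about 8,000 × 0.45 × 0.5, or 1,800 assigned reads, with phylum proportions similar to the shotgun ones.

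Reaching 3,000 takes about 13,300 16S reads, twice what shotgun would need. Since the factor rests on limited evidence, I would measure it on several libraries before and after capture, check duplication before sequencing deeper, and set the rarefaction depth from assigned counts.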